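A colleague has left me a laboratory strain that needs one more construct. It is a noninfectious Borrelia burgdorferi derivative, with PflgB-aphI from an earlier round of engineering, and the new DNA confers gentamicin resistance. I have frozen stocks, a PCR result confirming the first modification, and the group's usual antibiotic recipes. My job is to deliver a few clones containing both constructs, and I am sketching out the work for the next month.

I need growth under selection to mean that the new DNA is present, and the usual 40 µg/mL gentamicin will not guarantee that. Whereas about 20 µg/mL stops ordinary cells, those with this kanamycin cassette can require about 80. I could spend the month propagating the parent.

My first job, then, is to find what stops this particular stock. I will run duplicate twofold gentamicin dilutions on it, with unmarked and gentamicin-resistant strains for reference. From day four I can look for motility, and several days afterward I can see which wells have stayed red. The lowest concentration passing both checks is the inhibitory dose.

For selection I will retain 200 µg/mL kanamycin and use no less than 80 µg/mL gentamicin, going higher if the parent requires it. If it stops at 80, I favor 160, provided the resistant reference grows well above that. This margin is a judgment rather than a validated recipe, so an equally dense no-DNA control must stay negative until the end. I will hand over only clones confirmed by PCR.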